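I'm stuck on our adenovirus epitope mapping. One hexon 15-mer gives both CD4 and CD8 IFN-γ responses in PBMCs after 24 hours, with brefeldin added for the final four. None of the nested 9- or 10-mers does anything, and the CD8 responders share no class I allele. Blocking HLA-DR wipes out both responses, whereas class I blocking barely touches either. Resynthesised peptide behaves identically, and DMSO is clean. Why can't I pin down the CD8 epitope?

There probably isn't a CD8 epitope. Your results suggest that DR-restricted CD4 cells recognise the peptide and their IFN-γ drives bystander activation during the 20 hours before brefeldin. The likeliest bystanders are MAIT cells, which mostly express CD8 and need no shared HLA allele.

1. Stain for MAIT (Vα7.2+ CD161-high) and γδ cells, and see whether excluding them removes the CD8 response.
2. Repeat as a six-hour stimulation with brefeldin from the start. Direct recognition should survive, while bystander IFN-γ should disappear.
3. Deplete CD4 cells, then add them back. The CD8 response should vanish and return. Include a known class I peptide as a control.
4. If the response persists, test purified CD8s on peptide-pulsed, DR-matched and mismatched cells, with and without DR blockade. Class II-restricted CD8s exist, but are rare.

Check that your CD8 gate excludes doublets and CD4+ cells. If the signal proves indirect, map the CD4 epitope using progressive truncations of the 15-mer.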